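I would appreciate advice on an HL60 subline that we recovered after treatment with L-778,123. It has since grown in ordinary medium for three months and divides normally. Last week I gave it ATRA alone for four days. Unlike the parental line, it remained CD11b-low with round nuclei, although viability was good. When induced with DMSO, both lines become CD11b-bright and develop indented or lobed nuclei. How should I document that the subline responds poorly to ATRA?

Bright staining and lobed nuclei develop when cells activate granulocytic genes, transport CD11b outward and remodel the nucleus. While L-778,123 is present, the visible changes can fail despite gene activation, and nuclei can remain round for days after removal. Such cultures need a transcript-based verdict, supported by washout.

Your cells have been dividing without the compound for three months, and their DMSO response shows that they can display CD11b and reshape their nuclei. You can therefore rely on conventional flow cytometry and morphology.

Seed both lines at the same density and apply an ATRA dilution series with a matched solvent control. Keep DMSO induction as your positive control. On Day 4, stain for CD11b with a viability dye, exclude doublets and dead cells, and record the positive fraction and median fluorescence. Have someone score coded cytospins from the same wells. Repeat with independent cultures and plot both dose responses. If the subline consistently falls below its parent, report reduced ATRA-induced differentiation.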